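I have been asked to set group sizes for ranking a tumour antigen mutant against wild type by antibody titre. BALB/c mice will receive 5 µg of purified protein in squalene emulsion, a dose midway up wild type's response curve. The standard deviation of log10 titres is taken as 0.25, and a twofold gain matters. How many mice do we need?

Ranking close relatives makes me think about oversupply, which can flatten differences and undermine any sample-size calculation. A potent adenovirus can do that even when diluted, possibly because each transduced cell keeps producing abundant antigen. Its ties need retesting in a weaker format.

But that requires an excess. Here no cell manufactures the antigen, and the response has room to rise, so the ordinary calculation applies.

I will use n ≈ 16(s/log10 F)². With s = 0.25 and F = 2, that is just over eleven, so I will book twelve mice per group, with no extra platform, and judge the mutant by the titre ratio and its confidence interval.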